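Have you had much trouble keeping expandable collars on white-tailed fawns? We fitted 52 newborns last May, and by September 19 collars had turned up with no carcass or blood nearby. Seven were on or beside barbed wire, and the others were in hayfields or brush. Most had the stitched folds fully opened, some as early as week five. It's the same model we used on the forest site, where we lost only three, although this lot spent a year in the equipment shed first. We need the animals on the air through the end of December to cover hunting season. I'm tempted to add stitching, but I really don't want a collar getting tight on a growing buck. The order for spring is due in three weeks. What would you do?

I'd order fresh collars and skip the extra stitching, which could stop a fold releasing on a growing buck. My best bet is that the folds opened early, leaving loose collars to snag or slip off. Shed heat may have weakened the thread and elastic, but fences also pull folds open, and your site and storage changed together.

Before ordering, I'd do the following:

- Pull unused shed collars and a few fresh ones with a spring scale until the folds open. Weaker old stock implicates storage or a bad lot, while similar strength points to fences. Without spares, test intact folds on recovered collars.
- Send the manufacturer recovered collars with their drop dates, and ask whether the materials changed.
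- Check for tooth marks and tears, especially where folds stayed closed, since predators can leave clean collars. Censor clear drops at the last live signal, and analyze doubtful cases both ways.

If the old stock is weak, keep the model and store it cool, dark and dry. If fences are responsible, ask for a lower-profile design with staged expansion and retention data through seven months.

Some farmland losses are likely regardless. At this year's 37% loss, you'd need about 80 fawns to keep 50 collared into September, before deaths and autumn drops. Ear-tag every fawn so harvests remain identifiable, and consider ear-tag transmitters if they're light enough for newborns and last through December.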